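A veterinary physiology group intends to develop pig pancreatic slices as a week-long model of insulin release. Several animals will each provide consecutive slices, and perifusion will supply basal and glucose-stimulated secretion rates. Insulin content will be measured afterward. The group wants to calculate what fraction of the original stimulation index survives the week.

Begin with what reaches the collection tube. Let intact cells release b at low glucose and b + r at high glucose. Their index is 1 + r/b. If cutting temporarily reduced the response to a fraction f, and damaged cells leaked insulin at rate L, the measurement would become

Index = 1 + fr/(b + L).

Either f below one or L above zero would lower the starting index and enlarge the fraction apparently surviving.

Human slices cut on site at 120 µm do score lower on cutting day than after a 24-hour rest. Why they do is unsettled. Stress is an untested possibility and leakage is an alternative, so the equation only shows how each could work. Choosing between them would not change the action, because resting helps index comparisons in either case. Whether pigs show the effect requires a check:

1. Alternate consecutive slices from each pig between immediate perifusion and 24 hours of culture, with replicate chambers for both.
2. Borrow human long-term conditions as a first attempt: at most three slices in 1 mL per coated 35 mm gas-permeable perfluorocarbon dish, 30 °C and 21% oxygen. Supply 5.5 mM glucose, soybean trypsin inhibitor at 100 µg/mL, and aprotinin and chymostatin each at 10 µg/mL, changing medium every 8–12 hours. Transwells may also do.
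3. Give both groups 60–90 minutes at 37 °C in Krebs buffer containing 3 mM glucose, then flush for 90 minutes before stimulation.
4. Record absolute basal and stimulated insulin, their ratio, and secretion relative to content.

The outcome addresses whether timing matters and leaves the cause open. If index and content-normalized secretion both match closely across days, immediate testing suffices. Large scatter is inconclusive. If responses fade, rework the culture conditions. If the index or the increment above basal grows, divide each pig's final index by its own rested index.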